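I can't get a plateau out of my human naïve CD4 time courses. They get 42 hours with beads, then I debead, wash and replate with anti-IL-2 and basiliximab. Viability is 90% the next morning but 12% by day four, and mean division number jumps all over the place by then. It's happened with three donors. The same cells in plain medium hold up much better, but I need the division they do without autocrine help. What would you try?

Your cells are most likely dying of cytokine withdrawal, since blocking IL-2 removes survival support too. At 12% viability, the mean reflects a few selected survivors.

I'd replate with 31.6 U/mL IL-2 alongside 5 µg/mL anti-IL-2 (MQ1-17H12) and 1 µg/mL basiliximab. That exceeds what the antibodies neutralise, but with CD25 blocked it supports survival with essentially no extra division. The balance may differ with your reagents, so compare these in one donor:

- Run the blockade with and without IL-2. Late survival should improve while mean division number matches wherever both have enough cells. If division increases, lower the IL-2.
- As fallbacks, try IL-7 at 0.1, 1 and 10 ng/mL, choosing the lowest dose that preserves cells without adding divisions, or block apoptosis with Q-VD-OPh at 10 to 20 µM, with a DMSO control.
- Include matched isotype controls. If these also die, suspect the antibody preparations and use azide-free, low-endotoxin stocks. Heat-inactivate your serum too, since basiliximab coats the cells.

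Harvest at replating and daily for four days, with counting beads. Divide each generation's live count by two to the power of its division number, then calculate the mean from those corrected counts. Their sum tracks how much of the starting cohort remains, and I'd distrust points below about 20% of its peak. Keep plain-medium wells if comparing donors' survival, since blocking or adding IL-2 can hide differences in its production.

If the mean keeps climbing even without added cytokine, check pSTAT5 in those wells for incomplete blockade. If the cells barely divide, extend bead stimulation to about 60 hours.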